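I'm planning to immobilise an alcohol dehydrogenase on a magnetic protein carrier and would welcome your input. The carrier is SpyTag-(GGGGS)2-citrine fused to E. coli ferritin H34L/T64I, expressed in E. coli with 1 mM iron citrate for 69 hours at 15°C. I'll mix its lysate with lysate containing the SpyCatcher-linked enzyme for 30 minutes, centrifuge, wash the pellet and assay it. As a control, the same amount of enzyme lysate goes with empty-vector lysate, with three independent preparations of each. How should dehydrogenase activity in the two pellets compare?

The carrier pellet should have much more dehydrogenase activity than the empty-vector pellet. Ferritin assembles into 24-subunit cages, and citrine's weak tendency to dimerise, multiplied over many copies per cage, links those cages into aggregates that sediment readily. SpyCatcher forms a covalent bond with SpyTag, typically within minutes at micromolar concentrations, so 30 minutes should capture a substantial amount of enzyme and washing should leave it attached. In the control, the soluble enzyme has no binding partner and should mostly leave with the supernatant.

What could undo this is SpyTag interfering with assembly and leaving the carrier soluble. For that, it would have to disrupt either the contacts between ferritin subunits or the citrine contacts between cages. SpyTag is only about 13 residues long, however, and sits on a flexible linker at the far end of citrine from ferritin. Ferritin's amino terminus faces outward and already accommodates the whole fluorescent protein, so a short extra peptide is unlikely to affect the cage. Each cage also has many opportunities to contact its neighbours, so slightly weakening individual contacts should not dissolve the network. The enzyme is added only after the aggregates have formed during the long, cool expression. You can see where the carrier goes during the spin, because citrine will colour the pellet yellow.

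The straightforward expectation holds. All three carrier preparations should give clearly active pellets, while the controls should show only low activity from trapped enzyme and host dehydrogenases. Activity in the carrier supernatants should fall correspondingly. Pellet recovery may be below the amount removed from solution, since some enzyme will be less accessible within the aggregates. Resuspend the pellets thoroughly in equal volumes and report their activity as a percentage of the input, with the control value alongside.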